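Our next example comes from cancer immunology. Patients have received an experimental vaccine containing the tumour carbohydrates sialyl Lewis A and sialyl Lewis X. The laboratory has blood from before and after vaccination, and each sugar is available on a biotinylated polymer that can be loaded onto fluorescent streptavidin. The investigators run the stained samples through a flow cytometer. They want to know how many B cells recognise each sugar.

A dot on this plot appears because a cell held on to a sugar, and the instrument cannot tell which receptor did the holding. Both sugars carry α2,3-linked sialic acid, which Siglecs can recognise. Would a dump channel help? It removes monocytes but keeps Siglec-bearing B cells. A streptavidin decoy and a second colour also fail, because the attraction is to the sugar itself.

So you block before you stain. With group B Streptococcus capsules, which share this linkage, you use unlabelled anti-Siglec-9 at 10 µg/mL. Start there, allowing 15–20 minutes on ice before adding probes. Give each sugar its own pair of fluorochromes, and accept a B cell only when it shows that pair and no other probe colour.

The evidence is slender even for the bacterial capsules, so test blockers anew for these glycans. Divide a sample and block half. Cells binding both sugars should dwindle while those binding one remain. Tally any remaining cross-reactive cells separately, because they may carry antibodies that truly recognise both.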